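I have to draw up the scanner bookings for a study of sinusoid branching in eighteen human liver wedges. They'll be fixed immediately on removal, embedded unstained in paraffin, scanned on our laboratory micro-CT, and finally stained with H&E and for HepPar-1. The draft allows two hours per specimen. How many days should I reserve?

Decay in the queue would be most people's worry, but fixed, embedded tissue keeps for years.

The arithmetic really rests on how long it takes to tell two similar materials apart. The smaller their difference, the more exposure it takes to rise above noise. Wax-filled sinusoids beside liver cells are probably such a case, so I could book thirty-six hours and get no traceable branches.

Other labs' outcomes are mixed, and cellular detail in wax can take anything from hours to days. I'll book only a pilot for now: one narrow core, scanned long, with drift correction and phase retrieval, then checked against its stained sections.

If I can't follow sinusoids, I'll freeze-dry fixed, unstained spares, which should expose them, and move embedding and both stains to after the scan. That needs time for drying to constant mass and for measuring shrinkage, since only about 30% of the volume may remain, albeit with the architecture largely kept. I'll hold off embedding the wedges, and multiply by eighteen once I have a scan that works.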